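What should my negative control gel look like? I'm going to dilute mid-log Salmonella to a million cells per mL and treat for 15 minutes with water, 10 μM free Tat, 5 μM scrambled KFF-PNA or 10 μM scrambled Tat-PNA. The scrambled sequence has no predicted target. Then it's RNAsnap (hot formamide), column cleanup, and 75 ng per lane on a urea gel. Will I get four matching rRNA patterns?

Best answer: Most people would ask about accidental antisense activity, but a sequence without a predicted target makes that an unlikely source of trouble. The shakier assumption is that a biologically inactive control is also inactive in the prep. A compound can change what an extraction delivers without hitting any target, and testing its pieces separately may not reveal that.

Expect the scrambled Tat-PNA lane to be the odd one out, with a pronounced shift in 23S and 16S. The other three should match. It will look as though attaching PNA to Tat makes it harm ribosomes, but the shift points to the hot formamide extraction, and columns don't remove it. Its cause hasn't been worked out, and you'll need your own gel for its direction and size.

Use mild lysis, which gives normal bands on the same columns. After RNAprotect, resuspend the pellets in TE (pH 8.0) with 0.5 mg/mL lysozyme for five minutes at room temperature. Add 3.5 volumes of RLT, adjust to 60% ethanol and load onto miRNeasy columns. Then check alignment with untreated RNA for every complete conjugate you intend to use, however good the KFF and free Tat lanes look.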